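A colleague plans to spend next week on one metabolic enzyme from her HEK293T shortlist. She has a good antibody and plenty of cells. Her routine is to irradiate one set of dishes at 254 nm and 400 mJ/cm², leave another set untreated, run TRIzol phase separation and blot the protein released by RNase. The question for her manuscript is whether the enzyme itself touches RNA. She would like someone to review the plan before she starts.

The plan uses the right crosslinker. UV deserves a challenge when someone is using this capture to discover candidates. In HEK293T cells, 0.1% formaldehyde for 10 minutes brings down much more protein than her UV dose, while recovery remains RNase-dependent and histone H3 and actin stay out. A screen run with UV out of habit gives up that yield.

She already has her candidate, however, and is asking about direct contact. Formaldehyde can join proteins to each other, so an enzyme sitting on a true RNA binder might be captured and then released by RNase. Even an intense formaldehyde band would leave her question unanswered. UV links protein to RNA where the two touch, which is the evidence she needs.

She should proceed as follows.

1. Divide matched dishes into irradiated and untreated groups, rinse them with cold PBS and remove the liquid.
2. Expose the first group, with lids off and on ice, to 400 mJ/cm² at 254 nm.
3. Save some starting lysate from each group, then perform the TRIzol separation and wash the interphases.
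4. Halve each interphase, digesting one half with RNase and incubating the other without it.
5. Extract again and precipitate protein from the final organic phases.
6. Blot equal shares beside the lysates for the enzyme, a known binder without an RNA recognition motif, H3 and actin.

That choice of positive control matters because proteins carrying the motif can appear even without crosslinking. An enzyme band that depends on both irradiation and RNase, with the non-binders absent, supports direct contact. If no band appears, she should report the test as inconclusive, since UV recovers too little for absence to exclude binding.

My recommendation is that she run the UV experiment next week as she intended.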